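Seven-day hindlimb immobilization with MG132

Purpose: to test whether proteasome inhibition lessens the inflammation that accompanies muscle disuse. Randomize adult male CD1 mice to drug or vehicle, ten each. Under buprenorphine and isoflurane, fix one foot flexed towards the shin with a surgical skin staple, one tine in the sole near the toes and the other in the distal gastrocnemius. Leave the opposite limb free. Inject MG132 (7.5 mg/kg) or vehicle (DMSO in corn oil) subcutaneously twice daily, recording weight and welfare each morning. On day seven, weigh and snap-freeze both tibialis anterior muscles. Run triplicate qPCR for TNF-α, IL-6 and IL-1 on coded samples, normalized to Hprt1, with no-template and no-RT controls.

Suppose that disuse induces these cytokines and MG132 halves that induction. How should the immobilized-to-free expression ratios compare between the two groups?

From the moment the foot is stapled towards the shin, the tibialis anterior is held short and does little useful work. It stays that way until collection, so there is no period of reloading to provoke a separate inflammatory response, provided the staple remains in place until death. Snap-freezing then preserves the disused state.

The main concern is that the muscle might respond to the wound or posture as well as to inactivity. However, the tines sit in the sole and distal gastrocnemius, while the tibialis anterior lies unpierced in a separate anterior compartment, shortened rather than stretched. To distort the comparison substantially, inflammation spreading from these small wounds would have to rival the disuse signal a week later and respond differently to MG132. That is unlikely without infection, marked swelling or impaired circulation, which daily checks should reveal. It would be a much greater concern if the gastrocnemius were sampled.

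Both legs also experience the drug, vehicle and handling stress, while the free leg takes somewhat more load. Systemic effects that scale expression equally in both muscles cancel in the ratio. Modest extra loading occurs in both groups and is unlikely to cause enough injury to erase the contrast.

The immobilized-to-free ratios should therefore exceed one in both groups and be lower with MG132. If the drug halves the excess over baseline, a vehicle ratio of R becomes about 1 + (R − 1)/2. For illustration, a fourfold ratio would become 2.5-fold, and a twofold ratio would become 1.5-fold. The design should show that attenuation for each induced cytokine.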